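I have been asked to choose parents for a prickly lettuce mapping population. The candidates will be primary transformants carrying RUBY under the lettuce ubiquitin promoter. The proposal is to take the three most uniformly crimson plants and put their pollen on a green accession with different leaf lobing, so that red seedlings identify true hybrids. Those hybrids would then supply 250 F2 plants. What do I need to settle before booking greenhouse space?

The reddest plants are being cast as fathers. In cultivated lettuce, such transformants fail as donors and self poorly despite yellow pollen, yet set seed when given wild-type pollen. Its wild relative might do the same, leaving me without an F1.

At first bloom I'll compare filled seed from about ten selfed and ten crossed heads per plant on a few crimson and green plants. I'll keep patchy candidates in reserve, make the crimson plants mothers, wipe the green accession's pollen onto their stigmas, and confirm hybrids with a paternal DNA marker.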